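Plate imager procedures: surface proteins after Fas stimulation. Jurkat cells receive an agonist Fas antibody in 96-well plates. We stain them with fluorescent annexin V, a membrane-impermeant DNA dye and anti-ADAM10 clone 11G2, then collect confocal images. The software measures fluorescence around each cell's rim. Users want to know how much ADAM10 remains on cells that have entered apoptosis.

The usual analysis treats rim brightness as protein abundance, but 11G2 can leave apoptotic T cells almost dark even as their ADAM10 sheds more substrate. The likely, though unproven, cause is that exposed phosphatidylserine draws the binding site too near the membrane. Longer exposures cannot fix that.

1. Prepare parallel wells using an antibody to a different extracellular epitope, so that the answer does not rest on 11G2.
2. Confirm that this antibody leaves knockout cells unstained and agrees with surface biotinylation and immunoblotting of sorted live and apoptotic cells. It might be obstructed too.
3. Stain unfixed cells in the cold to limit uptake. Supply calcium for annexin V binding, and omit annexin V from one well to reveal interference.
4. Score only dye-excluding cells, whose membranes are intact. Subtract each population's background, then divide apoptotic by live rim intensity for each antibody.
5. Compare the ratios. A similar fall in both suggests surface loss, whereas a far deeper fall with 11G2 suggests masking. Images of 11G2 alone show only epitope accessibility.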